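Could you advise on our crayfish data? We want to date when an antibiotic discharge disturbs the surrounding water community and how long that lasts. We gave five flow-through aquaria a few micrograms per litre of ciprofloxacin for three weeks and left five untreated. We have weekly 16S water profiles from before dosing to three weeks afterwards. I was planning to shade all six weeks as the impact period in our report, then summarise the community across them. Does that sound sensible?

Compare treated water with same-day controls, one date at a time, and shade only the dates that diverge. Persistence is familiar from host microbiomes, but fish-tank water can lose its shift within a week of washout while skin remains altered. Low doses can also take two weeks to show. Averaging six weeks could therefore exaggerate the duration and understate the peak.

Subsample to equal read depth and calculate Bray–Curtis dissimilarities. Start with the last dosing day, then work backwards and forwards. For each date, subtract the mean control-to-control distance from the mean treated-to-control distance, and look for an excess clearly above its pre-dose value.

Support this with PERMANOVA, permuting whole aquaria. With ten aquaria, R² averages 1/9 by chance, so values near 0.11 mean little.

Report each date as disturbed, uncertain or without detectable disturbance, and draw the dosing period separately. The fish timings are thinly supported, and ciprofloxacin can linger in sediment, so let your own series set the endpoints. Judging the crayfish's recovery will require samples from the animals.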